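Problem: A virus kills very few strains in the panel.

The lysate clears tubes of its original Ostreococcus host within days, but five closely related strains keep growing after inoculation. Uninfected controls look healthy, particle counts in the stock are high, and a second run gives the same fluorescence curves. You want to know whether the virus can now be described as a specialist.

The usual response is to add replicates or wait longer, but this only repeats a format that can underestimate host range. Strains that survive in liquid may clear in soft agarose. On less susceptible hosts, perhaps half of plate positives can be missed, although that estimate rests on little evidence and the cause is unknown.

Retest the whole panel both ways, sharing lysate, starter cultures, light and temperature. Keep the tubes, because an occasional pair lyses only there. For plates, set exponentially growing cells in 0.15% agarose, apply two 3 µl spots and read after a week. For tubes, use about 10^6 cells and 10^7 particles per ml, and track fluorescence relative to controls for about fifteen days.

Where the answers conflict, repeat across a dilution series. Individual plaques at high dilution indicate that the virus propagates, whereas clearing by concentrated lysate alone leaves that open.

State the host range for each format, marking repeatable conflicts as assay-dependent. If a strain cannot form a lawn, try several doses in liquid and limit your claim accordingly.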